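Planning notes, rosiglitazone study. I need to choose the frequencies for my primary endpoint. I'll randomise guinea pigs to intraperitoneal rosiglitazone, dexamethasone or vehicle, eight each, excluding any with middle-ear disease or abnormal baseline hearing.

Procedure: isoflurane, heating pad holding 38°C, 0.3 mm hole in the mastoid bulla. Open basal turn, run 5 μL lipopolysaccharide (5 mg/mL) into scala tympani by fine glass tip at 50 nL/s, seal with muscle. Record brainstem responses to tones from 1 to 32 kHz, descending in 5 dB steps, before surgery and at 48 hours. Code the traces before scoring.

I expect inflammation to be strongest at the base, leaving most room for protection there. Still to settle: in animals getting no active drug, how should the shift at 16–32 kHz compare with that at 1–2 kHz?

The injection goes into the basal turn, which encodes the high frequencies, and 5 μL is roughly the volume of scala tympani, delivered over 100 seconds. Opening the cochlea and displacing that much perilymph could raise thresholds independently of lipopolysaccharide. Could that change my choice of frequencies?

To do so, it would have to damage the apex more than the base, or deafen the ear so completely that no gradient remained. Neither is likely with a fine tip, controlled delivery and a sealed opening. Local trauma should mainly add high-frequency loss, reinforcing the expected pattern. All three groups also have the same surgery, so the treatment comparison remains fair. I'll describe the vehicle shift as the response to the whole injection procedure, which is all this endpoint requires.

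The biology points the same way. Lipopolysaccharide exposure should be greatest near the injection, inflammatory cells are readily recruited through the basal lateral wall and its venules, and basal outer hair cells are generally more vulnerable than apical ones. Some inflammation will extend upwards by 48 hours, so low frequencies need not be entirely spared.

Vehicle animals should show a clearly larger shift at 16–32 kHz, roughly a few tens of decibels, than at 1–2 kHz. The primary endpoint will be each animal's mean threshold shift across 16–32 kHz at 48 hours, with lower frequencies reported as secondary outcomes.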